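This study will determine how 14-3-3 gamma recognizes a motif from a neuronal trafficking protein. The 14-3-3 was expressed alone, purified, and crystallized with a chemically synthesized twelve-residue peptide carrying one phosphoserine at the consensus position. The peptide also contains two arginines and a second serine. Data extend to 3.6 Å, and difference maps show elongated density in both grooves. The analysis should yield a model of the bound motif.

The peptide will be built in the usual orientation, using a known complex as the guide. Identity becomes doubtful when a kinase acts on a fused tail, because a linker serine can gain a phosphate and occupy the groove backwards. Here, synthesis fixed the phosphate at one position, and there is no linker or kinase, so competing assignments need not be built. We will anchor the phosphoserine in its pocket, extend the chain as far as density allows, refine with suitable restraints, and inspect an omit map. Unsupported side chains will not be interpreted.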